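Can a specimen change its own brightness while the dye stays the same? Leave a stained mouse cochlea in the clearing solvent dibenzyl ether beyond a week or two, and one pigmented tissue begins to glow like real labelling. Nobody knows why. The general point is that processing can alter background, so controls need the same processing.

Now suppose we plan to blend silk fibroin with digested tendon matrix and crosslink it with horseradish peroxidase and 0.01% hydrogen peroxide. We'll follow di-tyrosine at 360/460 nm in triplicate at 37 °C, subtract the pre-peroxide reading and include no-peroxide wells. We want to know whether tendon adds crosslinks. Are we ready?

Our controls escape the chemistry that our samples undergo, so any background change it causes will be scored as product. For cochlea, read tendon, and for solvent, read enzyme plus peroxide.

The cochlea can't tell us the direction. Meniscus matrix, though, dims for about ten minutes with these reagents, and further with more peroxide, which both our controls would miss. For tendon that's only a suspicion, but we could overlook real crosslinks.

So add tendon-only and silk-only wells with both reagents, and read at least every five minutes. If tendon doesn't dip, ordinary subtraction is adequate. If it does, zero those wells at the trough and report the drop. Then set each blend beside the sum of its parts, and don't count on their being equal.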